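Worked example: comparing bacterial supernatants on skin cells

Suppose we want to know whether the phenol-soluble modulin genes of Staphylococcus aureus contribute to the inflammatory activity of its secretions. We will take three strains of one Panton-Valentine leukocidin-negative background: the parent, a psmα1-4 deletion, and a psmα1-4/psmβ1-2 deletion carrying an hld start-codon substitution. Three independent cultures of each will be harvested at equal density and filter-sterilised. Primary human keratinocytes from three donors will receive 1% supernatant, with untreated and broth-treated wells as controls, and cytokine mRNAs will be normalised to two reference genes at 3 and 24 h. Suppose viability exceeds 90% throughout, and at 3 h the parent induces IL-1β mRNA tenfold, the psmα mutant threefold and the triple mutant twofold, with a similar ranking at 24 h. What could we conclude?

Deletion comparisons are simplest for genes whose removal leaves other regulation intact. The awkward one here is hld, which lies within RNAIII, a major regulator of secreted toxins. Your start-codon substitution is the appropriate way to remove the peptide while preserving that RNA.

Losing PSMs could still alter other secretions, including alpha-toxin levels and the shedding of inflammatory lipoproteins. That could explain part of the difference, but it would remain a consequence of the PSM genes, which is what you asked about. An unrelated agr mutation would be a real confounder, although it would have to coincide with your deletions, and RNAIII measurement or complementation would check it. Equal harvest densities and viability above 90% make growth differences or cell killing poor explanations for such a large effect.

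You could conclude that the PSM genes contribute substantially to IL-1β mRNA induction, with psmα accounting for most of the effect. Taking broth as baseline, the excess falls from nine to two to one, or by roughly 80% and 90%. The smaller step suggests a contribution from psmβ or hld, if consistent across donors, and the remainder points to other factors. Claiming direct peptide action would require peptide add-back, and claiming IL-1β release would require protein measurements.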